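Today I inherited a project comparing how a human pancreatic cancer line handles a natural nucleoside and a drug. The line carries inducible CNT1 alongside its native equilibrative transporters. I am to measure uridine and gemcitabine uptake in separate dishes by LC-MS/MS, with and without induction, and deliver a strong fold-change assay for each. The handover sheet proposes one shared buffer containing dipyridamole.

I shouldn't assume one inhibitor suits both. Dipyridamole can widen a gemcitabine ratio yet roughly halve a uridine ratio by inflating the uninduced signal. Perhaps it traps the cells' own uridine, which LC-MS/MS also detects. For uridine, I'll begin with 50 nM nitrobenzylthioinosine to keep controls low.

That expectation comes from one CNT3 system, so I'll test each substrate with no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole. Matching substrate-free blanks will flag retention. Each substrate then gets whichever condition yields its highest induced/uninduced ratio, calculated without subtracting blanks.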